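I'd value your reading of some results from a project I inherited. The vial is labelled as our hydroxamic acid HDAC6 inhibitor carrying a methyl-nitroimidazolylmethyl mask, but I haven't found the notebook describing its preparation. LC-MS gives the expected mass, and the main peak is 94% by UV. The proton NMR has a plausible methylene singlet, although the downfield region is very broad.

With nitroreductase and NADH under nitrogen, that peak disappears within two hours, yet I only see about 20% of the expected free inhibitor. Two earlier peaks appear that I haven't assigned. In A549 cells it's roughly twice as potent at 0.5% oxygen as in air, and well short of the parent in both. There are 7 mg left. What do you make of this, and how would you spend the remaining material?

My best guess is that the nitro group reduces readily but the mask fragments poorly, which would explain both the low release and the weak cell activity. The earlier peaks could be reduced compounds still carrying the mask. With no notebook, I'd also suspect attachment through nitrogen, which gives the same mass and a plausible methylene singlet.

Start with about 3 mg in DMSO-d6 for proton, HSQC and HMBC spectra, keeping the solution as assay stock. A methylene carbon around 65 to 70 ppm supports oxygen attachment, while 40 to 55 ppm suggests nitrogen.

Spend 0.5 mg on an LC-MS time course out to 24 hours, including no-enzyme, no-prodrug and parent-only incubations. The last checks inhibitor recovery and calibrates your 20%. Peaks 14 and 30 Da below the prodrug suggest the hydroxylamine and amine, and their decay into parent would mean slow release. Peaks 15 or 16 Da below the parent suggest its acid or amide, both dead ends.

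If release proves reasonable, use 1 mg to compare air with 0.1% oxygen or less, since 0.5% can limit activation. Measure tubulin acetylation, which reports HDAC6 inhibition better than viability, and check the 6% impurity for parent first. Keep the rest frozen. A wrong isomer calls for resynthesis, while persistent intermediates favour a methyl-branched or spacer-linked mask. If you remake it, alkylate the hydroxamic acid with the chloromethyl nitroimidazole, since this mask's O-substituted hydroxylamine is unstable and a poor coupling partner. Protect any other nucleophilic nitrogens first, and confirm oxygen attachment as above.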